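Tracking tiny clots through a rat's brain means injecting them and later finding them in tissue slices. Wait a day, however, and there may be none to count. They do lodge in vessels, but are cleared by a route still unknown.

Yeast geneticists face something similar when testing how well silenced DNA excludes a polymerase. Protection is strong shortly after the enzyme is induced, but leaks with prolonged exposure, possibly through brief openings. In both fields, waiting shrinks the effect being measured.

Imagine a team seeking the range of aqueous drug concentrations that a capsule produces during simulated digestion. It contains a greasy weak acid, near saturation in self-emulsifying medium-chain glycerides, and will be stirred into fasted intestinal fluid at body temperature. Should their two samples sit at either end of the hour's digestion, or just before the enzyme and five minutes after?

Spanning the hour sounds thorough, but assumes that change runs one way. Adding enzyme corresponds to the injection or induction, and loss of aqueous drug is the effect that fades. The final sample would flatter the capsule.

Such formulations can peak while merely dispersed, since their fine droplets count as aqueous. Early in digestion, drug drops into dense oil and precipitate, and then partly comes back. The team should choose the closely spaced pair, stop the enzyme immediately, and centrifuge both alike. Assay should show the first near the uncentrifuged total and the second well below it.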